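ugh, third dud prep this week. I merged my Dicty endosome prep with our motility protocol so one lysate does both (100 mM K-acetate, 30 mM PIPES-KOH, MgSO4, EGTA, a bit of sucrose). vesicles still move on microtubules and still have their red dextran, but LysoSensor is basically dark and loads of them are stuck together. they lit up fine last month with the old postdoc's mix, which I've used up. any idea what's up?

My bet is the motility buffer. Monovalent ions above roughly 25 mM can clump Dicty vesicles and drain their acidity, probably by exchanging with internal protons. Movement and retained dextran suggest they're intact but neutral.

- Lyse in cold 210 mM sucrose with 20 mM HEPES-Tris, pH 7.3, then split the lysate and add motility salts to one half only. Salt sensitivity varies between labs, so compare brightness and clumping in both.
- Keep the LysoSensor half low in salt, with 1 to 2 mM fresh MgATP for ten minutes at room temperature. Try ATP on a current prep too, with 50 mM KCl for chloride. Nigericin-sensitive brightening would show that the pumps still work, though lost acidity may not return.
- If everything stays dark, test the LysoSensor on live cells and replace it if it fails.

Ask the postdoc for the recipe too, especially its salt and ATP content.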